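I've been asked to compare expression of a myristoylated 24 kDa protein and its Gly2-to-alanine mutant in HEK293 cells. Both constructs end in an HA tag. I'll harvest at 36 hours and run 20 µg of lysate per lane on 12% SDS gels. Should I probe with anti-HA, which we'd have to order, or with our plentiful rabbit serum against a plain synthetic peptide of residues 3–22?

With the serum, I'd be measuring two chemical forms using a detector developed against just one. Detectors respond to some small feature, and any variant that doesn't display it drops out of the count. Genome annotators meet this when software built for scattered repeats and short motifs passes over long tandem arrays, yet returns a believable total.

My immunogen had no fatty acid, whereas my wild type carries one right beside that stretch. If it interferes, I'd conclude that the mutation raises expression. I'm tempted to answer that Gly2 isn't in the peptide and SDS unfolds everything anyway. But a polyclonal of this kind can be nearly blind to myristoylated protein even on a denaturing blot. That's known for only one serum, so ours is suspect until tested.

I'll order anti-HA, since its epitope is at the far end, and base the comparison on it. To learn whether the serum is usable later, I'll confirm modification by tritiated myristate labelling and probe dilutions of both lysates with each antibody. Only if the serum-to-HA ratio matches for both forms, within the linear range, will I trust the serum for total protein.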